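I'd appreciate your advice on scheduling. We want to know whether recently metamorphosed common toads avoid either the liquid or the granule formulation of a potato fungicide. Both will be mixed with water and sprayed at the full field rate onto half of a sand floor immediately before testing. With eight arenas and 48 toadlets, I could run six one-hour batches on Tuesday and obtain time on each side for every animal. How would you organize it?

Give each batch about 24 hours, with infrared lighting for the dark period. When toadlets avoid a formulation, they typically spend a quarter of the day or less on it, yet their first hour is split about evenly. Your Tuesday schedule could miss avoidance of both products.

Run the arenas untreated beforehand to check for a favoured side. For the tests, spray fresh sand for each batch and score a position every quarter of an hour, leaving out the boundary strip. That barely alters mean occupancy compared with continuous tracking, although it can cost a borderline effect its significance.

Give each toadlet one value, 100 × treated time / (treated time + clean time). Test each formulation against 50% with a Wilcoxon signed-rank test and control the false discovery rate across the two.

Individuals differ widely, so even occupancy near a third may miss significance. If you see such a trend, more animals are the first thing to try. For now, reserve six full days of recording plus the untreated runs.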